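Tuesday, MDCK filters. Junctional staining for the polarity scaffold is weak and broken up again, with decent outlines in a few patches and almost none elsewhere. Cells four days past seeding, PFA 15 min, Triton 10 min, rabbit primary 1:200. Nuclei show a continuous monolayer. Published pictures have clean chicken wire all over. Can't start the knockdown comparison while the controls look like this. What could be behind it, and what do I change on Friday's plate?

My best bet is that PFA is masking the epitope in the dense junctional plaque, so the main change for Friday is fixation. Next likeliest is uneven maturity, since continuous nuclei don't prove the junctions have finished assembling. Third is poor antibody access.

I'll check which fixative the published pictures used, then compare three sister filters: the current protocol, methanol at -20°C for 10 minutes, and PFA followed by 0.5% SDS for 5 minutes, washed well, to unmask the epitope. Rinses before fixation get warm PBS with calcium and magnesium so the junctions stay closed. Primary stays at 1:200, overnight at 4°C, on both sides of the membrane for better access.

A mouse or rat ZO-1 costain should separate the causes. Continuous ZO-1 with broken scaffold points to fixation or the scaffold antibody, though the scaffold could also arrive late. If both are patchy only with PFA and Triton, it's access. If both are broken in every condition, it's the culture, so I'll keep spare filters until day seven, feeding daily.

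Before then, I'll take full z-stacks of today's slide, because a wavy filter can mimic patchy staining in one plane. If nothing helps, I'll check the antibody by western and try the published one. The knockdown comparison starts once two control filters show even outlines.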